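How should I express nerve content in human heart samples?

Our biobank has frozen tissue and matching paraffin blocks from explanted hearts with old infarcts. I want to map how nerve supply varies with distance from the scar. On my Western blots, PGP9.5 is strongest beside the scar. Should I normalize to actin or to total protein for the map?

Best answer: Neither will give you nerve content. Human cardiomyocytes near infarcts express PGP9.5 (UCHL1), so your gradient could come from muscle. In mice, myocytes seem to supply most of it even without injury, though the human baseline share is unknown.

Build the map from your blocks. Stain PGP9.5 together with troponin T and an independent nerve marker, such as tyrosine hydroxylase. At each distance, match depth and orientation, threshold against the myocytes, and measure only fibers lying outside them. Plot fiber area divided by myocardial area for each heart, and confirm the pattern with the second nerve marker.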